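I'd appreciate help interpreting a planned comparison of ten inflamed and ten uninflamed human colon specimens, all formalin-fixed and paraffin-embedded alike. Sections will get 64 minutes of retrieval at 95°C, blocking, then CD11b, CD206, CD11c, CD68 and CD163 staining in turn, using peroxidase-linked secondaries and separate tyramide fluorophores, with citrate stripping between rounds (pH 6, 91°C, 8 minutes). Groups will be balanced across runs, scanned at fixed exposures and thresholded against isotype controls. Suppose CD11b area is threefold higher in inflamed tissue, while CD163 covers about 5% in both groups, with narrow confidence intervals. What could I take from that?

The two results have different exposure to the staining procedure. CD11b is detected first, before any stripping or tyramide deposition, whereas CD163 is detected after four rounds of both.

Repeated heating could weaken the CD163 epitope. However, the strips add 32 minutes at 91°C to tissue already retrieved for 64 minutes at 95°C, and both groups receive the same treatment. A shared loss could shift the absolute area, but hiding a real difference would require selective loss in one group or the disappearance of a sizeable dim population. Clear staining over 5% of the tissue argues against wholesale damage.

Earlier rounds could also leave something behind. Tyramide can mask nearby epitopes, while incompletely stripped antibody can add signal to a later channel. To manufacture equality, either effect would have to offset a true CD163 difference quite closely, which is less likely than similar coverage. A CD163 single stain on a few adjacent sections from each group would check both effects and heat loss together.

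Finally, tyramide can be deposited by endogenous peroxidase in the granulocytes of inflamed colon, particularly in the first round. Fixation, prolonged heating and routine peroxidase blocking should leave little activity, and enough to explain a threefold difference would be conspicuous in inflamed isotype controls.

The reasonable reading is that inflamed colon has about three times the CD11b-positive area, while CD163-positive area is similar within the limits of the confidence interval for the difference. This fits an influx of CD11b-positive, largely CD163-negative cells, such as neutrophils and recently recruited monocytes, without a net expansion of CD163 coverage. The 5% is an assay-dependent area measurement, so it does not establish that macrophage numbers, origins or activation states are unchanged.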